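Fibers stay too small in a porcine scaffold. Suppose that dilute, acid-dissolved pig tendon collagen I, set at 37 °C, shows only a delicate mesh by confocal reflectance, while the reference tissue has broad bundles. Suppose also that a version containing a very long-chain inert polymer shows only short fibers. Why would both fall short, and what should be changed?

Most people would first try setting the gel at 4 °C. That may not deliver tissue-sized bundles, although the evidence is slight, so keep it only if images show the right dimensions.

A fine mesh is the normal product of dilute collagen gelled without crowding. When polymer is added, its size matters. In Sigma rat-tail collagen near 1.1 mg/mL, 8 kDa polyethylene glycol (PEG) can produce thick bundles, while longer PEG chains give smaller fibers at equal volume occupancy. Greater viscosity could be responsible, but so could the lower mass concentration. The same ranking is possible with pig collagen but needs checking.

Run a one-day, cell-free pilot with 8 kDa PEG at 0%, 50% and 100% occupancy, approximately 0, 100 and 200 mg/mL final. Cast each in triplicate beside the existing recipes, allow an hour at 37 °C, and wash and image all alike. If clumps or finer fibers result, alter the concentration or use another method. If well-dispersed bundles approach the reference, check stiffness and cell viability, then switch.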